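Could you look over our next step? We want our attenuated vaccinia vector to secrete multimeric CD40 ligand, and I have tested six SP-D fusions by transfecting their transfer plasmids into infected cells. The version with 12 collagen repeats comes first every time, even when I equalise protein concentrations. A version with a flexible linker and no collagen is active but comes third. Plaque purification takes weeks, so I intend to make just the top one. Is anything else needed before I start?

Make your third-placed design too, starting on the same day. What a supernatant does depends roughly on its protein concentration multiplied by the activity of each unit of protein. Equalising concentrations tested the second factor, and repeating the transfection showed that the screen is consistent. Neither tells you how much a recombinant will secrete.

Collagen-bearing SP-D fusions can express so poorly once inserted into the genome that a collagen-free linker design clearly overtakes them. Another collagen variant is poor insurance, since both could fail together. The evidence is narrow and the cause unknown, so check your own pair as follows.

1. Verify both viruses by sequencing and titre them.
2. Infect your production cells at equal multiplicity and harvest together.
3. Serially dilute these supernatants and your saved transfection samples, recording the dilution that gives one chosen signal below saturation. See whether the ratio between designs has shifted.
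4. Probe a reducing blot for a common epitope to spot low yield.
5. Keep whichever virus repeatedly delivers more activity per millilitre, after confirming that it grows like the empty vector.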